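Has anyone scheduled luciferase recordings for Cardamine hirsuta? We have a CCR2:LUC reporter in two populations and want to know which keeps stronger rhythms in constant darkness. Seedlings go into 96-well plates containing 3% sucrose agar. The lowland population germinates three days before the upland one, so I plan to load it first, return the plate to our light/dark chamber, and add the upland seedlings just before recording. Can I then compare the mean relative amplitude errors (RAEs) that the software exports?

Sow the upland seeds three days earlier so that you can load both populations together. Otherwise, population is completely confounded with time in the wells.

In Arabidopsis, light/dark cycles after loading can progressively weaken the rhythms later recorded in darkness. Peaks slip by roughly an hour per cycle, and a three-day wait can leave about one seedling in four without a fit. That knowledge rests on one laboratory's work, chiefly with one reporter, and may not carry over to Cardamine. If it does, your lowland plants will look like poor timekeepers because of your schedule.

Entrain both populations fully on their growth plates. Transfer them at a matched young age (about six days is the Arabidopsis starting point), shortly before lights-off, and record from that same dusk. Sow separately for later runs so that no filled plate sits waiting.

Since this is another species, also run a pilot with zero through three cycles in the wells, keeping age at recording constant. Should some stay prove necessary, use the shortest that works for both populations and increase your numbers to cover the observed losses.

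Analyze every trace over the same interval, at least three cycles long, using FFT nonlinear least squares. Use the second circadian peak for phase and the standard deviation of period for precision.

Do not rely on the exported mean if it omits unfitted plants, since the population with more failures would have more of its weakest members removed. Count each failure as an RAE of 1:

Inclusive mean RAE = (sum of fitted RAEs + number of failures) / total seedlings.

A larger value indicates weaker rhythms. Report the percentage of failures too. Finally, plot all these measures against days in the wells for your pilot, and inspect the traces for damping. That will show how sensitive Cardamine is to waiting.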